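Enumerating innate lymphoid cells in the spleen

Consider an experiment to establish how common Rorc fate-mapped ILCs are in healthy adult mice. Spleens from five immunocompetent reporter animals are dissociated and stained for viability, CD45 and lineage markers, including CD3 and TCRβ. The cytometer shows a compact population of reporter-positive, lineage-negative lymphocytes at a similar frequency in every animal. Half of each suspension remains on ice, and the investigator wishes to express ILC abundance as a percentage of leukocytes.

Counting this population directly is customary, but it can inflate ILC abundance severalfold. αβ T cells share the reporter, and those that downregulate CD3 and TCRβ may form roughly 40–80% of the gate. They remain high for CD5. Stain the remaining cells with CD5 added in a separate channel, set its boundary using a fluorescence-minus-one control and the sample's own T cells, and report only CD5-negative cells as ILCs. Equivalently, multiply the apparent frequency by (1 − f), where f is the gate's CD5-positive fraction. Because published evidence is limited, measure f in every spleen.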